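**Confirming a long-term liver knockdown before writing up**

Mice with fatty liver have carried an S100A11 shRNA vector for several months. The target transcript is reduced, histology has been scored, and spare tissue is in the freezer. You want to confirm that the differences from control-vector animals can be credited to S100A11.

Most people would first run qPCR on related genes or transfect hepatocytes for a few days. Both tests can look clean even when the treated livers have lost part of their S100A10 protein.

**Check the tissue.** Measure S100A11 and S100A10 with paralog-specific western blots and RT-qPCR in about eight livers per group, including endpoint samples. Express normalized values as fractions of control. If only the S100A10 protein declines, suspect a post-transcriptional effect. If its mRNA declines too, consider cross-targeting or altered transcription.

**Act on a decrease.** Having less S100A10 limits fibrosis but promotes tumors in steatotic liver, so your antifibrotic effect may be overstated and an antitumor effect hidden. Its influence on fat differs between labs. Silence S100A10 alone, to a matching depth, to learn the direction in your model, but do not subtract that result. Test attribution by restoring S100A10 and using a second shRNA.

**Word the conclusion carefully.** This secondary loss is not established across models. Credit the treatment until you have verified that S100A10 is preserved or restored.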